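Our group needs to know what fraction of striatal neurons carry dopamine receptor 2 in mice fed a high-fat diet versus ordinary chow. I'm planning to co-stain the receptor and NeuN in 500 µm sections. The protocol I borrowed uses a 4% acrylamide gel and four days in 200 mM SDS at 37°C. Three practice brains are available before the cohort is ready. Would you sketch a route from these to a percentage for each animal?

Your percentage needs both antibodies to work at the same depths. If one fades sooner, the ratio will change with position regardless of diet.

Settle the SDS exposure first. Extra lipid removal sounds helpful, but for your preparation the useful window is about one to two days. Labeling recedes toward the surface by three, with epitope injury the probable reason. Support for this window is modest and reports conflict, so use the practice brains to test it.

1. Fix them in 4% paraformaldehyde (PFA) for two days at 4°C and cut at 500 µm.
2. Embed sections from each brain in 4% acrylamide with or without PFA. Adding it enables labeling of this receptor but impairs NeuN, so you need both versions.
3. Divide each version among one, two and three days of clearing at 37°C. Use 200 mM SDS with 20 mM sodium borate and 20 mM sodium sulfite, adjusted to pH 8.5–9.
4. Rinse for 24 hours in PBS containing 0.2% Triton X-100, then hold at 50°C in it for 60 minutes.
5. Run a short, discriminating stain of 18–24 hours at room temperature, using each antibody at 5 µg/mL, preferably as direct conjugates.
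6. Image right through, keeping each channel's settings the same across samples. Segment each plane and calculate mean masked intensity minus mean unmasked intensity.
7. Compare half-maximum depths separately for the two targets, between conditions differing in one respect. Reject apparent gains that come with substantial dimming, which may simply reflect less antibody being captured.
8. Adopt conditions that serve both targets, and confirm that a three-day stain labels the midplane in both channels.

For each cohort animal, report 100 times the double-positive count divided by the NeuN count, checking that it is stable with depth. If no gel suits both antibodies, stain adjacent sections separately and report the two densities, since you will no longer have cell-by-cell overlap.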